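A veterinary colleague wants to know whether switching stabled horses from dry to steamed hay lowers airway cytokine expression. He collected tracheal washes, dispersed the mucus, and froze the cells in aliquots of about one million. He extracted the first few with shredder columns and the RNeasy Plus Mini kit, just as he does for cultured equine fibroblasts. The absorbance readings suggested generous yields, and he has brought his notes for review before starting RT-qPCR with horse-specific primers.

Those yields may include bacterial DNA. Unlike fibroblast cultures, tracheal washes commonly contain bacteria. Tough ones probably survive buffer and shredding, and the eliminator column cannot capture DNA that is still enclosed. Horse-specific primers would hide the contamination while he loaded less RNA than intended. Repeated DNase digestion would sacrifice RNA quality.

He should try opening the bacteria ahead of the column. To one aliquot, he should add 350–600 µL of Buffer RLT Plus, leaving enough to recover from the beads, and vortex for 5 minutes with a mixture of 0.5 and 1.0 mm ceramic beads. After a 1 minute spin at 12,000 × g, the supernatant goes onto the gDNA eliminator, and the flow-through is purified without DNase.

This procedure rests on limited experience with human sputum and needs validating for equine washes. He should extract matched aliquots with and without beads, then run universal bacterial PCR directly on the RNA, with a water control for DNA in the polymerase. A band that disappears with beads, alongside preserved horse transcript signals, supports switching.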